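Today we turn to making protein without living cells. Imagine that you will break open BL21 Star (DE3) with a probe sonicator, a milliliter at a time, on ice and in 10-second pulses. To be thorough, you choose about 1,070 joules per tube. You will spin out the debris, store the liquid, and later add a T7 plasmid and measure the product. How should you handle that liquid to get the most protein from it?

Over-sonicated extract makes more protein if you give it a warm incubation and another spin, and at 1,070 joules per milliliter, yours is over-sonicated. We call this treatment run-off. You will hear that the strain decides whether you need it, and that BL21 Star with a T7 template does not. That rule overlooks how hard you sonicated. You may also feel that more warmth cannot possibly help a lysate that has overheated, yet the treatment does help.

So take your clarified lysate and leave it at 37°C for one hour. Spin it for ten minutes at 12,000 RCF and 4°C, and freeze the supernatant. Perhaps this disposes of interfering nucleic acids, or perhaps the spin simply removes debris. Those are guesses, so do both steps.

Will it definitely put things right? It raises the yield, but a complete repair has not been shown. For routine preparations in this strain, then, stop at about 540 joules per milliliter and skip run-off. When a batch gets twice that, run it off before you freeze it.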